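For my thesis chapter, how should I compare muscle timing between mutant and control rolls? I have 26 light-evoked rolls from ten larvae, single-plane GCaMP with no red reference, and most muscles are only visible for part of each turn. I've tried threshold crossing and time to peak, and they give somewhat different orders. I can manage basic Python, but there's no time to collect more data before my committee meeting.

I'd compare when each muscle reaches half its peak rise, expressed as a phase of the roll, and limit the claim to muscles you can see rising. Your two methods can reasonably disagree: a fixed threshold favors bright muscles, while peak time depends on how long activity lasts. Half-rise is less sensitive to both.

First sort rolls by whether the visible muscles contract into the bend or relax out of it. Count each kind per genotype, and take onsets only from contracting views. If you activated nociceptors through the objective, most should qualify, because larvae roll toward the stimulated side. Left and right rolls can each give either view.

Mark the start and end of each turn using a landmark such as the dorsal tracheal trunks, and scale that interval from zero to one. Mirror left and right rolls so they match. Subtract background, smooth lightly over three to five frames, and interpolate the halfway crossing between local baseline and peak. Keep an event only if baseline, rise and peak are all visible, because a muscle that enters view already bright has an unknown onset, and one that blurs into the bend while still brightening has an unknown peak. Fix these rules with genotypes hidden, and report exclusions for each group.

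Next, choose two or three comparisons between muscles or muscle groups that are visible together. Calculate their lag within each roll, then average within each larva. Your sample size is at most ten animals, so plot one point per larva and report the genotype difference with a confidence interval. An exact permutation test on those values, using scipy.stats.permutation_test, is enough. Show lags in seconds too, since mutants could roll more slowly with the sequence intact.

Without a red reference, movement through focus and muscle shortening can both mimic a calcium rise. Watch the accepted events and reject those where the outline blurs or neighboring structures brighten together. Call the measurement fluorescence timing, and state that motion may contribute.

For the committee, show example traces, a heatmap with unseen periods in gray, and the per-larva plot. Repeat the comparison using your two original methods, treating orders that flip as unresolved. If too few complete rises survive, fall back on the phase when broad dorsal, lateral and ventral groups first brighten and shorten, alongside roll duration.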